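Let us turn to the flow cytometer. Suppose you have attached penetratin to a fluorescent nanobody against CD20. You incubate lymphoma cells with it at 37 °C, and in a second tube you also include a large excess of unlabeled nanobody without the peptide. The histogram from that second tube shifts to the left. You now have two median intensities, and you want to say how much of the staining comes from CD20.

Crediting the whole shift to CD20 could overstate targeting, because the competitor can also displace conjugate from cells without the receptor. You cannot even say "at least this much." So stain CD20 knockout cells too, with and without competitor, under identical conditions. Take the fall in intensity on your lymphoma cells and subtract the fall on the knockout. What remains is your estimate. The evidence is thin, comes from radiotracers, and does not validate this correction, so look at your own knockout tubes. If they match, ordinary subtraction will do.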